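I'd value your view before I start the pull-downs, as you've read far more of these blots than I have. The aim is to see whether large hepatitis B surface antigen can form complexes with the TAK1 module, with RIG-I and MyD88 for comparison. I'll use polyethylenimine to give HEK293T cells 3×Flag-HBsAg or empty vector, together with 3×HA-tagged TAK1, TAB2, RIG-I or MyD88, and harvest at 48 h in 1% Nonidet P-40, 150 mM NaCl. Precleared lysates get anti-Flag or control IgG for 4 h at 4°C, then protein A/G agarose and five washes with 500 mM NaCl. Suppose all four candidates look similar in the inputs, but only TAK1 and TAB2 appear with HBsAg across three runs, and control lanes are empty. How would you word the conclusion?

Your candidates share the tag, cell line, buffer and input level, so general stickiness of HA or the bait should also have brought down RIG-I and MyD88. The empty vector and IgG lanes address binding to antibody and beads. Just confirm that Flag-HBsAg recovery is similar across the four pairings.

Overexpression in HEK293T could drive an association that is rare at native levels in hepatocytes. That would matter for a claim about infected liver, but you are asking whether complexes can form, and selective recovery after 500 mM salt washes supports that.

What may not cancel is each complex's survival. A weak or stimulation-dependent association with RIG-I or MyD88 could be missed, so those negatives apply only to these conditions. Endogenous TAK1 or TAB proteins could also bridge either positive.

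I would write: "When co-expressed in HEK293T cells, Flag-tagged large HBsAg reproducibly co-immunoprecipitated HA-tagged TAK1 and TAB2, but not detectably RIG-I or MyD88, despite comparable inputs. Large HBsAg can therefore associate selectively with the TAK1–TAB2 module under these conditions. Whether binding is direct, or occurs at endogenous levels in hepatocytes, remains to be established."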